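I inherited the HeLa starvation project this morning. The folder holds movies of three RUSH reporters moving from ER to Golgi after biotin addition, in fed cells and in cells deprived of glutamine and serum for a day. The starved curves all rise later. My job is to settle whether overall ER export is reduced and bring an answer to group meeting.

These curves arise from a chain of events: biotin enters, the reporter comes off its hook, and only then does it travel. Starvation could act on any link. Since my reporters share the first two, their agreement cannot locate the delay.

So I need another way of letting cargo go. I'll use a fluorescent, self-aggregating FKBP fusion and disperse it with 50 µM SLF ligand, keeping all triggers in the matching medium. I also need an untriggered cargo. SNAP-tagged ERGIC-53 at its native locus will do, with the initial brightening of new peripheral puncta as my readout. It recycles, so that is only a proxy.

Each assay gets fed, 2-hour and 24-hour groups, with the short starvation testing its sensitivity to slowing. I'll begin with about 20 cells per condition and three independent experiments, keeping the ratios and confidence intervals separate.

Both new readouts could be normal at 24 hours despite the RUSH delay, although I can't assume that here. I'll call the reduction general only if both slow too.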